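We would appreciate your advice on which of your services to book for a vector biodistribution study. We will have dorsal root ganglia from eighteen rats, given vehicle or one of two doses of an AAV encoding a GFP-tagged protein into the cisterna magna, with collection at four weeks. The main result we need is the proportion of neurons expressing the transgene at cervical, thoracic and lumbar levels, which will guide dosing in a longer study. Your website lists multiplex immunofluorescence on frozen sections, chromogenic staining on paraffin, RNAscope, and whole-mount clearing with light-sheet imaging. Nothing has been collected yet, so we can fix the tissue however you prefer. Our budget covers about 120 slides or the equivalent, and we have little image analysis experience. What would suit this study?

Book multiplex immunofluorescence on frozen sections, with anti-GFP, a pan-neuronal marker such as PGP9.5, and DAPI. Eighteen rats at three levels with two slides each uses 108 slides, leaving twelve for optimisation and controls.

Perfuse with 4% paraformaldehyde, postfix for two hours, and cryoprotect overnight in 30% sucrose at 4°C. Collect the same ganglia from every rat, labelled by level.

Request a quote for blinded analysis, counting at least 200 nucleated neurons per level across spaced sections. Vehicle tissue sets the positivity threshold, and each rat is one replicate. Very strong expression might weaken neuronal staining, so have the analyst check for GFP-positive neurons the marker missed and include them.

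Reserve the opposite ganglia in formalin for paraffin H&E, since AAV can damage these neurons and that could limit your dose. If neurons have been lost, your percentages describe only the survivors. RNAscope is the fallback if the protein is hard to detect, while clearing adds unnecessary cost and analysis.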